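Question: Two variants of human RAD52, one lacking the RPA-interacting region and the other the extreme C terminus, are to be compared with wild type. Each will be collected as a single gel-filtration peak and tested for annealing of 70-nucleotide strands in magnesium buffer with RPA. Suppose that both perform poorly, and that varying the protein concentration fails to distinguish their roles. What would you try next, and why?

Model answer: Two different alterations give one phenotype, in samples whose uniformity has been judged by size alone. Complexes of nearly equal size can differ greatly in activity. Any alteration that enriches the poorer complex will lower the overall rate, so a shared change in assembly can conceal distinct functions.

RAD52 can exist as open rings of ten or fewer subunits and closed rings of eleven. Closed rings can bind ssDNA more weakly and fail to respond to RPA, and both deletions can enrich them. It would be premature to conclude that both regions act directly in annealing.

The next step is to establish what each preparation contains, since laboratories differ over whether open rings appear at all. Use high-resolution cation exchange in 25 mM HEPES pH 7.0 with reductant and 0.2–0.6 M NaCl, and verify the peaks by electron microscopy. Repeat the assay on matching pools, ideally open rings, at equal ring concentrations, with about 0.3 nM strands, with and without 0.3 nM RPA. The extreme C-terminal deletion may then anneal normally, pointing to control of ring opening. The other mutant may be inhibited by RPA even as open rings, suggesting an additional role that should be tested by a direct binding assay.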